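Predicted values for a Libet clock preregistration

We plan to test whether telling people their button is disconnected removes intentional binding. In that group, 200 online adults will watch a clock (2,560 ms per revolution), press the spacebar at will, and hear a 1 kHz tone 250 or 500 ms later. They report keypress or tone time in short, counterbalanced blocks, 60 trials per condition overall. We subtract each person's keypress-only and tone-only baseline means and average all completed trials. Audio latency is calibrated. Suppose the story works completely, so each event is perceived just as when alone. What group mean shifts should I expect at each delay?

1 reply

If each event is perceived just as when alone, the perceptual shift is zero by definition. Your preregistered number is a mean of reports, though, so the question is whether anything affects reporting on two-event trials without also affecting the baselines.

Constant errors, such as keyboard lag or a personal habit of reading the hand slightly ahead, appear in both and subtract out, and you have calibrated the audio. Random guessing adds noise but has no preferred direction, provided errors are taken the short way round the clock. Wraparound itself should be rare for attentive responses, since even 500 ms is well inside the 1,280 ms half revolution.

Reporting the wrong event behaves differently. Unsupervised participants switching between short blocks will probably sometimes give the tone time when asked for the keypress, or the reverse. In a baseline block there is only one event, so that mistake cannot occur. With both present, a mistaken keypress report is late by the whole delay, and a mistaken tone report is early by the whole delay. Both errors point in the direction of binding. Counterbalancing spreads them across orders without cancelling them, and averaging all completed trials keeps them in.

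The expected shift is therefore the confusion rate multiplied by the delay. At an illustrative 4%, keypress reports move 10 ms later and tone reports 10 ms earlier at 250 ms, rising to 20 ms each at 500 ms. With 200 people, that could be statistically detectable and read as binding that survived your story.

I would preregister small positive keypress shifts and negative tone shifts, roughly 10 ms at the short delay and twice that at the long one. I am fairly sure of the direction and scaling, but much less sure of the size, because your confusion rate is unknown. As the one safeguard, preregister a mixture analysis allowing a second cluster of reports at the other event's time, which will be easiest to resolve at 500 ms.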